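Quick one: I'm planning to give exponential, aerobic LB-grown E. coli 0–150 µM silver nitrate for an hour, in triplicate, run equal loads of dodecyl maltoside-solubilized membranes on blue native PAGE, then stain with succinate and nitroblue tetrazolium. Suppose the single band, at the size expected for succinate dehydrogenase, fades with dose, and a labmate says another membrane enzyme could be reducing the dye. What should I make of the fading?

A rival enzyme would have to migrate with succinate dehydrogenase and obtain electrons in a stain containing only succinate as substrate. NADH dehydrogenases can reduce tetrazolium, but soluble donors are removed during membrane preparation and electrophoresis. Residual reduced cofactors could supply roughly a few electrons per enzyme, whereas millimolar succinate supports thousands of turnovers. Fumarate reductase can oxidize succinate, but it is repressed in aerobic exponential cultures. Even a generous contribution of roughly 10% could not explain a band fading by half.

Silver carried into the stain is also an unlikely cause. LB contains roughly 90–170 mM chloride, about a thousandfold excess over the top dose, so little silver remains free, and fractionation removes nearly all of that. The doses are therefore nominal, while any silver still bound to the enzyme is part of the treatment's effect.

The fading is best read as a dose-dependent loss of succinate dehydrogenase activity per unit of membrane protein. It does not by itself distinguish inactivation from a smaller amount of assembled complex. A duplicate strip without succinate should stay blank, and malonate should suppress the band, which would answer the labmate directly.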